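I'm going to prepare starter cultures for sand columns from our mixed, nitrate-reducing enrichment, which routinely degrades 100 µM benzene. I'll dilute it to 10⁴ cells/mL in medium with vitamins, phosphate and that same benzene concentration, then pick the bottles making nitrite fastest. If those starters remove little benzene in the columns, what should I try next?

Benzene toxicity is the usual worry, but your enrichment already handles this dose. Look instead at selecting for one ability by an output that many organisms share, since their contributions all get credited to it. Similarly, a reagent meant to trap free cysteine also collects a bound form, concealing a shortage of the free one.

Your fastest bottles may simply hold thriving nitrate reducers that ignore benzene, so you could be discarding the better starters.

Try selecting on benzene loss. At this dilution, growth and around 0.5 mM nitrite can come before any degradation, probably supported by the vitamins, and nitrite slows when degradation gets going. Keep plenty of bottles for five weeks or longer, including those whose nitrite is levelling off. Test them by gas chromatography against uninoculated controls, and load the columns from those that have consumed most of their benzene.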